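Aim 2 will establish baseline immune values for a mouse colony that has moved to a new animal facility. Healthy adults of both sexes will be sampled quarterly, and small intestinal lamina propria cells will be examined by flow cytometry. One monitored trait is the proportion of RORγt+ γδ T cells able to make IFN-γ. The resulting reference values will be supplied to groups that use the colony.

The trait will be defined as IFN-γ inducible after IL-23 priming. PMA/ionomycin alone would set a misleading baseline near zero. Conventional IL-12 priming would also set it too low, largely by missing cells that coproduce IL-17A.

Cells will spend 3 hours at 37°C in complete medium containing 40 ng/mL mouse IL-23 and no transport inhibitor. We will then add PMA to 50 ng/mL, ionomycin to 750 ng/mL and GolgiStop monensin to 1 µL/mL. After 3.5 further hours, cells will be washed in cold PBS and stained for viability, surface markers, RORγt, IL-17A and IFN-γ.

The reported value will be 100 × (double producers + IFN-γ single producers) / live RORγt+ γδ T cells, minus the monensin-only percentage. Tables will show both subsets and the stimulus.

Each preparation will include an unprimed PMA/ionomycin/monensin control. Because the cytokine comparison has limited support, the first round will add matched wells primed with 20 ng/mL IL-12. Absent responses will trigger checks of IL-23 activity and Tbet. Values will not be extended to lymph nodes or infected animals.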